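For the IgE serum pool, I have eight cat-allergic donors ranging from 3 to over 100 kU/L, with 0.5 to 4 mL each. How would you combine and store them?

I'd make one pool from roughly equal volumes, keeping some of every serum separate. Taking 0.4 mL each gives 3.2 mL and leaves at least 0.1 mL per donor. If you need more, take up to 1 mL from the larger samples and accept the uneven weighting.

Before combining them:

- Remeasure anything over 100 kU/L at 1:10, since one very high serum could dominate. I'd reduce its volume if it supplies more than about a third of the cat-specific IgE.
- Check individual reactivity to the allergens you care about, such as Fel d 1, 2 and 4, because pooling dilutes uncommon specificities.
- Match the donors to the job. Keep all eight for broad coverage, but for blots or inhibition assays needing strong signal, consider omitting those below about 10 kU/L unless they add a specificity.

To prepare and store the pool:

- Thaw at 4 °C, mix gently and spin at 10,000 g for 10 minutes, avoiding the pellet and lipid layer. Handle the sera as potentially infectious, but don't heat inactivate, because 56 °C damages IgE.
- Try a miniature pool in your assay first, using about 10 to 20 µL each in the intended proportions.
- Combine the bulk undiluted and dispense single-use aliquots of 50 to 100 µL into screw-cap polypropylene tubes.
- Store at -80 °C, where IgE keeps for years, or at -20 °C in a freezer without automatic defrost. Use thawed aliquots within a week at 4 °C.

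Record each donor's contribution and measure one thawed aliquot, which should be near the volume-weighted mean. At a typical 1:10 blot dilution, 3.2 mL covers only about thirty 1 mL strips, so check that against the whole project before you mix.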